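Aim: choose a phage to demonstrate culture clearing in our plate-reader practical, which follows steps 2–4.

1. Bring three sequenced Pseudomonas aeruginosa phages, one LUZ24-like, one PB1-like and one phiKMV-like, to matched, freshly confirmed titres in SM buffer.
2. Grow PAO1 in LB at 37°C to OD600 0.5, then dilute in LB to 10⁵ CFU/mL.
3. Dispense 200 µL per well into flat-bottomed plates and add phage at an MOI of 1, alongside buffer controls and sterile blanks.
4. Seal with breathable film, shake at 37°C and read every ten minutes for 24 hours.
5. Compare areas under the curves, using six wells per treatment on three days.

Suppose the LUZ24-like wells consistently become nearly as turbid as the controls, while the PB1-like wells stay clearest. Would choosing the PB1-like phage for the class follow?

What matters for the class is which phage reliably keeps wells clear under the conditions the students will use. Turbidity in the LUZ24-like wells could reflect resistant mutants, slow adsorption or a tolerant subpopulation. Each well starts with roughly 20,000 cells, which can multiply before phage numbers catch up, leaving room for resistance to emerge. That would undermine a claim that this phage kills poorly in general, but any of these causes would spoil the demonstration equally.

The medium and buffer could favour one phage. LB has no added calcium or magnesium, and SM contributes a little magnesium, so phages with different cation requirements may perform unequally. However, the practical uses the same medium and additions, making this part of the performance being selected. Freshly matched titres make a decayed stock unlikely, and buffer controls cover effects of SM on growth.

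Optical density can also mislead with PAO1, which forms clumps and wall films and produces pigment. Breathable film may scatter light, collect condensation or allow evaporation. These effects could distort individual curves, but blanks reveal background drift, and they are unlikely to make the same treatment look clearest across three days while controls grow normally. Lysis debris from such a small inoculum could not approach control turbidity. Moreover, students will see the same optical readout, so clear wells need not be sterile.

Finally, the starting density is below the reader's detection limit. Successful infection will therefore appear mainly as a flat trace beside a rising control, perhaps with a small early hump, rather than as a cloudy culture collapsing. That is inherent in the chosen practical and applies to all three candidates. Area under the curve captures it well, including late regrowth.

Choosing the PB1-like phage follows, and I would go ahead as planned. I am confident that the risk of a wrong choice is low, because the comparison reproduces the class procedure and the conclusion extends no further than that.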